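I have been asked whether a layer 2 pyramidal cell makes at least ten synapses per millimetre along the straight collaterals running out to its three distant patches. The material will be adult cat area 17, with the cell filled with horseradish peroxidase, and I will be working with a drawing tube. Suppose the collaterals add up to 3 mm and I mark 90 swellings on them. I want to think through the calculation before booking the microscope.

Dividing 90 by 3 gives 30 per millimetre, but that is a density of swellings. On these connecting collaterals only about half are synapses. The others are mitochondria-containing bulges with no vesicles, and my optics cannot resolve a cleft or a postsynaptic density. Inside the patches almost every bouton is synaptic, so those go in their own column at one apiece.

I will draw at 100× and mark even the faintest swellings, since the figure of one half applies to a count that includes them. Size may be the real predictor, in which case skipping the little ones and then halving would leave me too low.

Next I multiply the collateral count by factors from 0.4 to 1. Ninety swellings become 36 to 90 synapses, or 12 to 30 per millimetre, with 15 as my first single estimate. I would need serial electron microscopy if ten fell within that span, but even the bottom clears it. On these numbers I will answer yes, quote 12 to 30 per millimetre, and book only the light microscope.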